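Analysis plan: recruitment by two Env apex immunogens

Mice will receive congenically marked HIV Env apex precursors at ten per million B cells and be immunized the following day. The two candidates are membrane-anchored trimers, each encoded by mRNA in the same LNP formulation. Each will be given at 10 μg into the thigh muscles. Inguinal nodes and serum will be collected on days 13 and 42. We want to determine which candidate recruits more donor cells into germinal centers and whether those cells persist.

The usual first choice is to compare the groups directly, using the same route and draining nodes, and that is appropriate here. A shared route can mislead when one arm is soluble apex trimer in Sigma adjuvant, which may barely prime rare precursors from muscle and needs an intraperitoneal test with a spleen readout. Both of our candidates are mRNA-LNPs, which can prime well intramuscularly. No intraperitoneal arm is therefore needed.

We will confirm starting precursor frequency in the spleens of spare recipients. For each immunized mouse, we will pool the inguinal nodes and express donor cells as a percentage of germinal center B cells. Antigen and epitope-knockout probes will establish specificity.

The primary comparison will be the difference between candidates on day 13, reported with a confidence interval and with each mouse as one observation. Day 42 will assess persistence, and epitope-specific serum IgG will provide supporting evidence. A clearly lower donor percentage will be read as weaker recruitment by that mRNA candidate at this dose.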